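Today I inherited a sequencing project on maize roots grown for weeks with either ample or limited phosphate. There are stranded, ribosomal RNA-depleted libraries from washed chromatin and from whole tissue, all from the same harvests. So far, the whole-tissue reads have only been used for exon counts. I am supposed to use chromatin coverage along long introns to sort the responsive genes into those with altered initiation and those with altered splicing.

Coverage bins report whatever intron RNA is present, including excised lariats stuck to chromatin. If those decay slowly from 5' to 3', they could flatten the nascent slope, and I would file faster splicing under initiation. I wouldn't expect that in a typical long mammalian intron, but the plant evidence is thin.

So I need the whole-tissue intron reads too. I'll bin both library types identically, correct for mappability and coverage bias, and begin with the ample-phosphate total RNA. Where coverage descends along an intron, degradation is faster than elongation, and a limited/ample ratio that ascends points to slower splicing. Where control coverage ascends, that ratio suggests faster splicing, although I must also test slower lariat decay.

For each intron of length L, I'll fit both ratio tracks using coverage(x) = F[(L − x)/v + 1/ks + fx/kd]. The unknowns are changes in initiation F and processing rate ks, plus chromatin retention f, with f = 1 in whole tissue. Elongation speed v needs independent polymerase data, and I'll try a range of degradation speeds kd. Finally, I'll predict chromatin from the total RNA fit with f = 0. If an expected decline is absent, I'll suspect retention.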